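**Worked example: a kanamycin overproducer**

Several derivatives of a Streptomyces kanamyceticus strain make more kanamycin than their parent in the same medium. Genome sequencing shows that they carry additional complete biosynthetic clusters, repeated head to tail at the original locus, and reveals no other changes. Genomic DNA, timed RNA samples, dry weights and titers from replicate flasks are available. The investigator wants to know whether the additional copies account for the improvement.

Begin by asking where the copies lie. When a cluster is added at a distant attachment site, copy number and chromosomal context change together. Crediting dosage then requires a strain with the native cluster deleted and one copy at that site. Relocation has given mixed results in different laboratories, so anyone using that design should check it in their own background.

Here the repeats lie at the original locus. The cluster has stayed in its chromosomal neighborhood, so there is no move to control for, and the ordinary dosage analysis applies.

1. Measure copy number by quantitative PCR or sequencing depth. Use a nearby single-copy region outside the repeat as the reference, and normalize to the parent.
2. Check DNA from the beginning and end of fermentation. Tandem arrays can shrink through recombination, and the relevant count is the one present during production.
3. Compare titers from independent derivatives with those of the parent grown alongside them. Use all replicates, since choosing the best flask inflates the improvement.
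4. Divide each titer by dry biomass per unit volume. This distinguishes greater production per unit of mycelium from better growth.
5. Plot that specific production against measured copy number. A rising trend supports dosage. It need not be proportional, because precursor supply or resistance may become limiting.
6. Examine biosynthetic, regulatory and resistance transcripts over time to see whether expression rose with amplification.

If production rises with copy number, report that increased dosage of the amplified region is the supported explanation. The conclusion applies to the repeated region as a whole, since these data do not identify which of its genes was limiting. The investigator can proceed with the samples already collected, without building a deletion or relocation strain.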